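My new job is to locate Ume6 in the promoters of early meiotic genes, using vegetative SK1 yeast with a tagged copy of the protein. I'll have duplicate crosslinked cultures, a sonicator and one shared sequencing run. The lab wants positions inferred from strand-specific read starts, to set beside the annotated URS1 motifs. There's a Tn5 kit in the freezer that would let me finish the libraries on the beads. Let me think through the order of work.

The kit is the wrong choice for this. I need forward 5′ ends to collect left of Ume6 and reverse ends to collect right. With this very factor, tagmenting crosslinked, sonicated chromatin puts many ends on the wrong side. It also gives more long inserts and pulls ends toward sequences Tn5 prefers. I can't say how many bases of error that would add to my coordinates, but I'd be giving up the strand separation I mean to measure.

Could I tune the reaction? Extra enzyme barely reduces the broad flanking signal. Commercial Tn5 gives somewhat smaller shoulders than homemade enzyme, yet they remain prominent and the sequence bias stays. Ligation makes no new cuts, so I'll work as follows.

First, I'll sonicate both samples to 100–500 bp, confirm the size on a reverse-crosslinked aliquot and immunoprecipitate.

Second, I'll ligate adapters to the sonicated ends using the standard ChIP-seq protocol. This is the step I mustn't trade for speed.

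Third, I'll plot forward and reverse 5′ ends separately around strong, isolated URS1 motifs. I want a 200 bp window for the central peaks and a 2 kb window for shoulders that the close view would hide.

Fourth, I'll measure the distance d between the forward and reverse peaks, move forward ends right by d/2 and reverse ends left by d/2, and take the summit.

If anyone wants the kit considered, I can split both ChIPs between the preparations, match depth and size selection, and compare background-subtracted wrong-side fractions at those motifs. Consistently higher values with Tn5 would mean ligating, similarly low values would allow Tn5 for positions, and high values in both would mean examining background, clustered sites and read handling. That would detect mixing without explaining it or clearing the kit of sequence bias.

I'll make ligation libraries, and move to ChIP-exo 5.0 if the lab asks for near-base positions.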